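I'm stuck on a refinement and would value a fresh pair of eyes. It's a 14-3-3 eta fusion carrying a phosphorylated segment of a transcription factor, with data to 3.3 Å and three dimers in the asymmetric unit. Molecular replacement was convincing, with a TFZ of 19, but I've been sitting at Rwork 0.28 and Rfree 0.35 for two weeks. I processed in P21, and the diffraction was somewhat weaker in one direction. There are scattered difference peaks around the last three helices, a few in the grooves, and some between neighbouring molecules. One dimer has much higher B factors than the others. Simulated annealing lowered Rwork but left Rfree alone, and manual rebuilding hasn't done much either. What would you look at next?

My best bet is overfitting plus misplaced C-terminal helices, which shift between open and closed positions in 14-3-3. Drop the annealing and rigid-body refine each chain with its last three helices as a separate group. Then use torsion NCS, secondary structure and high-resolution reference model restraints, grouped B factors, one TLS group per chain and weight optimisation. If the high-B dimer has poor omit density, replace it with your best dimer and refit.

Next comes anisotropy. Run the unmerged data through STARANISO, and if the directional limits differ substantially, refine against its output with the same free flags. Judge by the maps, since truncation alone can lower R factors.

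Before either, spend ten minutes on Xtriage. P21 can twin, particularly with beta near 90 degrees, and it will also flag translational NCS or possible higher symmetry. Only use a twin law if the intensity statistics support it. Check the packing too, as unusually high solvent content and a gap in the lattice would justify searching for a fourth dimer.

Once the maps improve, build the groove peptides from the phosphate outwards. Display symmetry mates, because the peaks between molecules may be linkers reaching a neighbour's groove. An Rfree near 0.30 would be respectable here. If nothing moves, try ISOLDE or PDB-REDO, and reprocess without any radiation-damaged frames.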